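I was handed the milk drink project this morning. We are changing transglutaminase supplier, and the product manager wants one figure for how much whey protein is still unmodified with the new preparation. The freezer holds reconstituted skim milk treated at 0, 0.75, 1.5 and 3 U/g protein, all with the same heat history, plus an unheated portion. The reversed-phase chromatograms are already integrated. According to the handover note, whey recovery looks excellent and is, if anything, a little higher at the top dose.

Why would it be higher? The enzyme cannot manufacture whey protein. I will divide the areas by those of the heated zero-dose sample, and if the excess is beyond repeatability, something else is being counted. Cross-linked material is the likely candidate, though that is unproven. Milk has about four times as much casein as whey protein, so a little stray product could cover a real loss. That means I cannot trust the flat peaks at lower doses either.

What I need most is separation by size. Size-exclusion chromatography would mix casein monomers with whey proteins, so I will use non-reducing SDS-PAGE, 4–20%, with all five samples and milk protein standards. Whey monomer bands that weaken along the dose series will mean modification. The unheated lane will tell me what heating alone did.

For the manager's figure, I need calibrated densitometry on replicate lanes, and then 100 × treated monomer concentration divided by the heated control's. That will say nothing about native folding. Until then, my answer is that survival has not been established.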